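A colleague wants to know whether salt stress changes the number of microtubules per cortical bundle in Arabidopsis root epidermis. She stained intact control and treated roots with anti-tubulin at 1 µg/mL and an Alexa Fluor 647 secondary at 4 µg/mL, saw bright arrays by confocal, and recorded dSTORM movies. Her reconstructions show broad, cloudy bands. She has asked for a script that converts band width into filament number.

The script should wait, because these widths probably reflect excess label. Cell walls restrict TIRF, so the light reaches deeper and excites out-of-focus dye on top of autofluorescence. Crowded dyes also blink together, which defeats single-emitter fitting however good the confocal image looks.

She should restain with the primary unchanged and about a hundredfold less secondary. Have her start with F(ab')2 at 0.04 µg/mL for three hours at 37°C, alongside 0.02, 0.1 and 0.4 µg/mL, then wash and postfix. For each, estimate precision from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the point spread function's standard deviation, a is pixel size, N is photons per event and b is background noise in photons per pixel.

She should keep the concentration with the smallest σ that leaves filaments continuous, probably 0.04-0.1 µg/mL. Results differ between labs, so she must check that single microtubules in her roots appear 50-60 nm wide. She can then count resolved filaments, remembering that neighbors closer than about 70 nm may still merge.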